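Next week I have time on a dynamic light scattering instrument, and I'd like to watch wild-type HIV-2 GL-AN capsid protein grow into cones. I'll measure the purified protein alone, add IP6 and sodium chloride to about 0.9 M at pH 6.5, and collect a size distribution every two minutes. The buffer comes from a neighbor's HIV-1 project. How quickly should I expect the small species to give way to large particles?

In that buffer, expect most or all of the protein to stay small. GL-AN capsid protein assembles little or not at all in NaCl near that concentration, even with IP6. The anion matters: in about 1 M glutamate with IP6, assembly begins in seconds to minutes. At pH 6.5, however, glutamate would give you mainly spheres, so change the pH as well.

1. Filter your buffers to remove dust, clear the protein by centrifugation and record its starting size distribution.

2. Set the instrument to 37 °C. Enter the viscosity and refractive index for each salt solution, since using the values for water would distort the sizes.

3. Mix the main sample to give 200 µM protein, 1 mM IP6, 1 M potassium glutamate and 50 mM potassium HEPES at pH 7.0. Begin reading immediately, as a two-minute delay could miss the onset, and continue for an hour. Once the sample turns cloudy, multiple scattering makes the reported sizes unreliable.

4. Repeat with the same batch in 1 M sodium glutamate, 1 M NaCl and 3 M NaCl, altering nothing else. Different labs get different results with this protein, so you need your own comparison. Follow absorbance at 350 nm on parallel aliquots.

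5. Put each endpoint on an electron microscopy grid. A few aggregates can dominate a scattering signal, and a hydrodynamic size won't identify a cone. The main sample should contain cones and tubes along with some spheres.

If only the glutamate samples contain ordered particles, stay with glutamate. If 3 M NaCl produces them too, chloride works for your batch at high concentration, though that route tends to be inconsistent. If the two 1 M sodium salts give similar timing and shapes, you can use either. If everything stays unassembled, look into both the preparation and whether the recipe transfers.

Give your first instrument slot to potassium glutamate at pH 7.0, and run the NaCl samples after it.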